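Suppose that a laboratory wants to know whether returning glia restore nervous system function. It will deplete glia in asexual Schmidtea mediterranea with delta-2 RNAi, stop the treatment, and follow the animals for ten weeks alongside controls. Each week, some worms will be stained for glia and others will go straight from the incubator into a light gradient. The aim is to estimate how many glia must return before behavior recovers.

A phototaxis score reflects both the animal's condition and what it has just experienced. At rest, delta-2 knockdowns find the dark in two to three minutes, only a little after controls. Following prolonged shaking under light, they arrive late or not at all, while controls remain normal. A curve built from rested scores could therefore suggest recovery before any glia return.

At every time point, including the end of RNAi, record a five-minute baseline. Shake both groups for 20 minutes at 50 to 100 rpm, 25 to 30 centimeters beneath an LED, checking that the water does not warm. Retest after a short, fixed delay, and also retest some unstimulated worms. Keeping animals that never arrive, calculate the knockdowns' before-to-after change minus that of controls, and plot it against glial abundance.

Missing glia are the leading explanation for the defect, with Notch inhibition in other tissues a less likely source. Both could reverse as RNAi fades, so seek evidence independent of Notch before crediting glia firmly. Count behavior as recovered only when the worms match controls after stimulation as well as before.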